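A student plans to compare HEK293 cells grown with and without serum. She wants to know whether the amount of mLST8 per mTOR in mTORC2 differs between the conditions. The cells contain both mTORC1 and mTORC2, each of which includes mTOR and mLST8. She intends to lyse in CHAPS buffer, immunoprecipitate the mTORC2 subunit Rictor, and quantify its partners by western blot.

**1. When can a subunit antibody overlook a change in composition?**

It can do so when the question concerns only the portion of a complex that is bound to a kinase. Jurkat cells show this after CBAP knockout: more TSC1 comes down with pan-Akt, although pulldowns of the TSC subunits look the same as before. For a question of that kind, the kinase is the bait to start with.

**2. Should she therefore precipitate the kinase mTOR?**

No. In her cells, mTOR belongs to two complexes, and both contain mLST8. An mTOR antibody would collect them together, leaving her unable to assign an mLST8 band to either one. Rictor selects the complex she is asking about.

**3. How should she make the comparison?**

She should precipitate Rictor from equal amounts of lysate, include an IgG control, and blot for Rictor, mTOR and mLST8. The mLST8/mTOR ratio answers her question, while mTOR/Rictor shows whether recovery of the kinase has changed. She should go ahead with Rictor and compare those ratios across independent cultures.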